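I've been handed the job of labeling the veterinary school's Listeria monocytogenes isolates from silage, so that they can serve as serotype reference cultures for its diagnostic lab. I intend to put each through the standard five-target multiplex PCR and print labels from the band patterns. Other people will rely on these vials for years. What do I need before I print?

I can't trust a 1/2b pattern alone. Some 1/2a strains, and 4b strains of sequence type (ST) 782, produce it because their markers and antigens disagree. That's known from clinical, water and wildlife isolates, so I should check silage too, without assuming any error rate. Rerunning the targets, on a gel or computer, would repeat the mistake. I'll accept isolates independently placed in an established 1/2b clone like ST5. The other 1/2b profiles get O and H serology, or core-genome multilocus sequence typing against serotyped references, before I print their labels.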